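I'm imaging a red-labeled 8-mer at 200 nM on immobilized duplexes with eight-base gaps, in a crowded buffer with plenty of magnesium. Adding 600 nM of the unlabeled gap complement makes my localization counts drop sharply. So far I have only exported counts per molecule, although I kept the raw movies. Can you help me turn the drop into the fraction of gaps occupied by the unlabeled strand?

Extract dwell times from those movies first. Counts reflect event frequency multiplied by duration, and your complement is concentrated enough to shorten binding markedly, with no designed toehold required. Attributing the whole drop to occupied gaps could therefore overstate occupancy.

Measure duration and frequency separately at 0, 100, 300 and 600 nM, then repeat with a one-base mismatch, which should compete much less. Estimate blocking from frequency only after faster imaging shows that you aren't missing brief events. Labs disagree about the shortening, so verify it yourself. Unchanged dwells would justify your simple conversion.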